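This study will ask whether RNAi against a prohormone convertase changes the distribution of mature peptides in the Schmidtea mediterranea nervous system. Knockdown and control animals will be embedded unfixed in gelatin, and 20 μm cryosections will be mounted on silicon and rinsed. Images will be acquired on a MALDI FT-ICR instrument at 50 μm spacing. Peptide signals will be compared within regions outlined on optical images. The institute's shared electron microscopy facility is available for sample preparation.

Because regions will be defined by anatomy, the sections must keep their shape. Rinsed, unfixed planarian sections crack during nitrogen or desiccator drying, and this happens before they reach any mass analyzer. Both groups will therefore be dried with supercritical CO₂, which minimizes cracking. Support for that choice is visual and carries no estimate of effect size, so we will document the condition of every section.

Each preparation batch will contain both groups and will proceed as follows.

1. Sections will receive 10 s in ice-cold 150 mM ammonium acetate, followed at once by 30 s in 100% isopropanol, to clear interfering signals at m/z 1500–1600.
2. They will be immersed in 10 ml of 100% isopropanol inside the facility's supercritical dryer.
3. Bone-dry liquid CO₂ will be admitted slowly for 90 s and at the regular rate for 30 s. A 4 min liquid CO₂ purge will remove the alcohol.
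4. The chamber will be held above 1200 psi and 31 °C for 4 min, bled slowly to 550 psi and then fully vented.
5. Sections will be photographed and coated with matrix.

An analyst blind to group will outline the regions and mark remaining cracks and missing tissue. Cracks might distort ion images, but whether they do at this spacing is unknown, so comparisons will be run with and without the affected sections. The animal will be the unit of replication.

The amount of peptide removed or moved by preparation has not been determined. Low intensity alone will therefore not be taken to show low abundance, and missing tissue will be recorded as missing data. We will report a change in distribution only where it recurs across animals, in preserved tissue, relative to controls dried in the same batch.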